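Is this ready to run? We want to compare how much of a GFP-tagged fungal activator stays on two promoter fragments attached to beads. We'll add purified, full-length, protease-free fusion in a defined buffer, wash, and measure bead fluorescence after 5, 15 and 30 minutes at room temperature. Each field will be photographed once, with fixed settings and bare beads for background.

Best answer: Bleaching is the obvious worry, but with one exposure per field it won't accumulate over your time course.

More interesting is that you infer a protein's continued presence from a durable tag. That goes wrong when something destroys the protein and spares the tag, which then keeps signalling on its own. In living Trichoderma, an activator can be degraded while its GFP apparently remains in the nucleus. Brightness then hides the loss, and claims about amount need a time-matched Western blot.

But that requires proteolysis. You start with intact fusion and add nothing that could cut it, so the GFP on your beads will still be attached to the activator. Go ahead as written: subtract the bare-bead background, compare the two fragments at each time, and read fluorescence as bound fusion.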